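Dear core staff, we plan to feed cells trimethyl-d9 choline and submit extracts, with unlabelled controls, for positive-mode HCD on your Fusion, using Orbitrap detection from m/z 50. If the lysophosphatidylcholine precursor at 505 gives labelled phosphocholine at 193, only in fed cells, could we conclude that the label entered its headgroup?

Your precursor sits far above the scan's start, and such wide windows can leave some ions underrepresented. On a Fusion, those exceeding about five times the first mass can be weakened, probably by inefficient transfer. Labs report this inconsistently, so for whole-spectrum matching you would check standards, try 85, and acquire the lightest fragments separately.

Your surviving precursor and its water loss may indeed look faint. But your conclusion uses only 193, comfortably below 250, and losing heavier ions cannot create that peak. At the expected accurate mass and retention time, it would show headgroup labelling. We'll run from 50 as requested.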